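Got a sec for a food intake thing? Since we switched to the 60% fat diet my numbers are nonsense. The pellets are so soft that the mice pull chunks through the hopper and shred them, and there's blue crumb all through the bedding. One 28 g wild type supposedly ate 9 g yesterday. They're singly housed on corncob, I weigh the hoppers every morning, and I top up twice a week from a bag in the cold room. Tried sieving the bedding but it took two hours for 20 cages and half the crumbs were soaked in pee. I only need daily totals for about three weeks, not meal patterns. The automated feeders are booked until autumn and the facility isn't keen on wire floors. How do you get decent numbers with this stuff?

Take the food out of the hopper and give a small weighed ration on paper, so there's less to shred and you can see the spillage. Expect roughly 2.5 to 3.5 g a day. Your 9 g would be about 47 kcal, so most of it is in the bedding.

1. Replace the corncob with a flat absorbent cage liner, keeping a shelter and a little white nesting material.
2. Put two or three intact pellets, about 6 to 8 g, in a heavy glass or ceramic dish. Replace them daily, as this diet softens and goes rancid at room temperature.
3. Let each day's portion warm up in a sealed bag before weighing, to avoid condensation.
4. At the same time each morning, collect the leftovers and blue crumbs with forceps, checking the nest, and subtract both from what you gave. Dry any wet crumbs first.
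5. Allow three or four days to acclimatise, and keep a dish in an empty cage to correct for moisture changes.

Try it on your four worst shredders first. If they still scatter it, press the diet into a small jar with a hole in the lid so they have to eat in place. If liners aren't allowed, use a thin layer of white paper bedding.

Average over three or four days per mouse, and discard the hopper numbers since the switch, because spillage varies too much to correct.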